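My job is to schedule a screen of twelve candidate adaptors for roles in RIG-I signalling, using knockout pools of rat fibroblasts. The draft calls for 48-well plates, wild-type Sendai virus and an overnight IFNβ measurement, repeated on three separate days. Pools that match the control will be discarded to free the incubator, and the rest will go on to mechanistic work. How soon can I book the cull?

That date depends on an irreversible decision made from one stimulus and one endpoint. Such a filter catches parts that the whole pathway needs, but can miss those that carry only some of the load, or whose contribution shows only under other conditions.

Our three repeats would all share that blind spot, so the shortlist could favour core components while real accessory adaptors went in the bin. Mouse fibroblasts without TRAF6 would be thrown out by this rule: their interferon response to wild-type Sendai is strong and normal, although the protein contributes to RIG-I signalling. The virus's interferon antagonists are a possible explanation. I can't say how often this happens, or whether it extends to rat cells, so I need time to find out.

I will freeze the first round's supernatants and assay them for IL-6. A second block will compare wild-type virus with an established C- or V-deficient strain at equal dose and time, plus Newcastle disease virus and transfected in vitro-transcribed double-stranded RNA. It needs IRF3 dimers, IκBα transcripts for NF-κB, and IRF7-dependent IFNα transcripts with secreted protein. I must include early harvests, since a transcript difference can reverse by 24 hours. The cull goes in the calendar after that block has been analysed.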